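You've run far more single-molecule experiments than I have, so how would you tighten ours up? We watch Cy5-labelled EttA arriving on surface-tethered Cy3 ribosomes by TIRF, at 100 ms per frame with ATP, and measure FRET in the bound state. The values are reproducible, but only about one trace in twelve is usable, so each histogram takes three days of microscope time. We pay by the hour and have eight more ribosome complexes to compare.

My best bet is that most ribosomes never receive a visible EttA before Cy3 bleaches. Before booking more time, sort 200 rejected traces into no binding, early bleaching, very brief events and overlapping spots, then fix the largest class first.

1. If most show no binding, check EttA labelling and ribosome occupancy. Unlabelled protein competes invisibly, so aim for at least 80% labelling. EttA needs a P-site tRNA and a vacant E site, so check complex formation and wash out excess deacylated tRNA. Raise Cy5-EttA towards 30 to 50 nM as background allows.

2. If dyes bleach or blink early, use fresh PCA/PCD or glucose oxidase/catalase with 2 mM Trolox, seal the chamber and allow a few minutes for oxygen removal. Lower the laser power until your states are just comfortably resolved, and focus on a neighbouring field.

3. If events last only one or two frames, try 25 to 50 ms exposures with more power. The hydrolysis-deficient EQ2 mutant with ATP should give much longer dwells, but it traps the pre-hydrolysis state, so compare it with your existing wild-type histogram before adopting it.

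4. If spots overlap or the background is dirty, reduce ribosome loading, spin EttA before use and add BSA or a Tween 20 wash to the PEG surface. If fields are sparse, load more, and use the full camera area.

I'd spend one session testing the leading fix on your current complex, where reproducible FRET values give you a benchmark. Also revisit your selection rules: a bound-state histogram needs clean events on single ribosomes, but not necessarily a complete arrival and departure.

Even if the yield stays low, you can probably cut the bill. Bootstrap your existing data by molecule to find how few traces resolve the difference you care about. Then automate stage movement, end movies once about half the donors have bleached, and prepare multichannel slides off the clock, with a reference complex on each.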